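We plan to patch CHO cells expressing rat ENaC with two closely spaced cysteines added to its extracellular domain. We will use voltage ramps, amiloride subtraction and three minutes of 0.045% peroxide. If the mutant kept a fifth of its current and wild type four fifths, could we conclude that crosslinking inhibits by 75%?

Your calculation gives one reaction ownership of the entire difference. Reagents often affect an adjacent process too, and the effects merge. Drugs that block particle uptake, for instance, can inexplicably weaken surface binding, making the entry block look larger.

Your adjacent process would be oxidation without linking, so 75% may be too high. In the mouse channel, one unpaired engineered cysteine can suffice for strong peroxide inhibition that DTT leaves in place.

Check for this in both single mutants before quoting a number. Also try 1 µM copper sulfate for about 40 seconds on fresh cells of all four constructs. It can link a mouse pair without inhibiting the controls, and if it does the same for yours, quote that estimate.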